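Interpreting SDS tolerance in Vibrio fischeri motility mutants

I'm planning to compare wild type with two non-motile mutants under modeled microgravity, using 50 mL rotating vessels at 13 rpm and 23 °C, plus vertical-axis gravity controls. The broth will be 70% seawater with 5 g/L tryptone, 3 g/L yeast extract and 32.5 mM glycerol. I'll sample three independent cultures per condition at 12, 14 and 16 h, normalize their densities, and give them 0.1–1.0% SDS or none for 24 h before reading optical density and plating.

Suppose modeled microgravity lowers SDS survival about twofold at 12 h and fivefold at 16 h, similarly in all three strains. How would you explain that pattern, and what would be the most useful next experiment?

The telling detail is that V. fischeri has membrane-sheathed flagella, whose rotation sheds lipopolysaccharide and vesicles. That makes flagellar activity an obvious candidate for weakening the envelope. However, if it were responsible, the non-motile mutants should lose much of the effect. A similar drop in all three strains argues that motility is not required.

The likeliest explanation is a change in envelope condition that develops as the cultures age. Modeled microgravity could alter the outer membrane or efflux directly. It could also change oxygen supply, acid accumulation from glycerol, or the timing of stationary phase, all of which can affect detergent tolerance. Either route could widen the gap from twofold to fivefold, and normalizing density does not equalize physiological state. Check the absolute survival values too, because the gap could grow through controls becoming tougher.

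The most useful next experiment is a wild-type time course comparing the two orientations at matched growth phase as well as matched time. Record viable counts and pH, wash the cells into the same buffered saline, and measure outer membrane permeability by NPN uptake. Alongside this, plate after a 30 to 60 minute SDS challenge to separate killing from regrowth.

If the difference disappears at matched phase, it mainly reflects shifted culture development. If it persists with greater NPN uptake, modeled microgravity is producing a leakier outer membrane independently of motility.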